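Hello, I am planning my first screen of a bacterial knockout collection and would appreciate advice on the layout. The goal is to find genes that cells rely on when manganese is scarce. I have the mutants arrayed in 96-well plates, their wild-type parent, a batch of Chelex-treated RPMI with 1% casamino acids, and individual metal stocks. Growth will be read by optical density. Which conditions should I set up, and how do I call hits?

The natural first attempt is to replenish every metal but manganese. Unless you specifically want genes needed in plentiful iron, avoid that, because 1 µM iron can rescue the mutants you are seeking.

Instead, give your medium only 1 mM MgCl₂ and 100 µM CaCl₂, leaving manganese, iron and zinc out. Grow the overnight cultures in it, then inoculate at 1:100. Compare it with manganese, iron and zinc added individually at 1 µM, and with all three together.

Start with wild type and, ideally, a known sensitive mutant. The evidence for iron masking covers one gene in one organism, so this pilot is your own check.

Before growth levels off, take R = mutant OD / wild-type OD after blank subtraction. A hit scores below one in the bare medium and closer to one with manganese. Count it even when iron restores growth as well.

Finish with an independent test, as your medium limits several metals. Calprotectin should reproduce a manganese-specific defect, while a version that cannot bind manganese should not.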